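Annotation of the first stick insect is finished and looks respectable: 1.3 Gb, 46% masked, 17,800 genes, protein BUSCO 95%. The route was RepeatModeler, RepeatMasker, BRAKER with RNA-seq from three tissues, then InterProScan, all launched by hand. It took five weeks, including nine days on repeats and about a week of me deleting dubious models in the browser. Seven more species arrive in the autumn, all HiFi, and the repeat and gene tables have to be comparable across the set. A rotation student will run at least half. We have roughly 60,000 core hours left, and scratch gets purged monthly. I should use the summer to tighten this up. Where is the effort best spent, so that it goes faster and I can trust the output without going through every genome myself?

Put most of the effort into one frozen, automated pipeline, with your browser decisions turned into filtering rules. Hand editing is the biggest threat to comparability, and your finished genome gives you a benchmark for replacing it.

Start by comparing the models you deleted with those you kept. Score them on RNA-seq support, protein homology, transposon domains, repeat overlap and length. A reasonable first rule drops transposon-like models and those with no expression, homology or domain support. Save the rejects with reasons, and check that chemoreceptors and other fast-evolving families survive.

Then wrap everything in Snakemake or Nextflow, with pinned containers, fixed databases and a sample sheet as the only thing the student edits. Have each stage copy its results off scratch. Use BRAKER3 with the same Arthropoda proteins throughout, and arrange matching RNA-seq now, since uneven evidence skews gene counts. Species without it can run on proteins alone, but should be flagged.

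For repeats, run RepeatModeler per species, merge and cluster the libraries, remove host genes, and mask all eight with the result. RepeatMasker splits well into array jobs of about 50 Mb. If arrivals are staggered, annotate using each species' own library and make the final repeat tables with the pooled one, since class percentages depend on the library and classifier. Curate only the most abundant families, and run InterProScan on one isoform per gene.

Add a Tandem Repeats Finder pass before BRAKER, because long satellite arrays can escape both repeat tools. Run it by scaffold on a copy with interspersed repeats hardmasked (`2 7 7 80 10 50 500 -d -h -l 10`), and use the union of its hits and RepeatMasker's for both the repeat total and the softmask. The gain may be large or slight, so use species one to see how far your 46% moves, whether raising the maximum period from 500 to 2000 helps, and that RNA-supported coding exons are largely spared.

Pull the first run's real cost from the scheduler. A ceiling of 5,000 core hours per genome covers all eight, including redoing the first, and leaves 20,000 for testing and failures. If you're over, build the library from three or four species spanning the tree, accepting some undermasking in the rest.

Finally, produce a one-page report per genome. I'd inspect only those with protein BUSCO more than three points below genome BUSCO, gene counts 15% off the median, or unusual single-exon or masked fractions. Have a colleague rerun species one from your instructions alone before the student arrives.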